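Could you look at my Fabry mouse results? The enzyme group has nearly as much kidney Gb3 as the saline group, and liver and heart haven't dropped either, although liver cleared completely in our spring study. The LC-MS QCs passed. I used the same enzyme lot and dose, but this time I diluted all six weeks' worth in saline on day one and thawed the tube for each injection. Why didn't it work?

Most likely the enzyme lost activity in storage. Dilution in saline weakens its stabilizers and encourages adsorption, and repeated freezing and thawing denatures it. Liver clears easily, so failure there suggests that little active enzyme arrived.

1. Assay the leftover dilution against fresh stock with 4-MU-alpha-galactoside at about pH 4.6. Low activity per mL in the leftover alone confirms it.
2. If both are low, the stock has deteriorated and needs replacing.
3. If both are fine, check the dose calculation and tail vein delivery, then anti-enzyme antibodies, particularly if this course was longer than spring's.

For the repeat, store stock as the supplier directs, in single-use aliquots if frozen, and dilute just before injecting. Check liver enzyme activity in two mice 24 hours after one dose before committing another six weeks.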